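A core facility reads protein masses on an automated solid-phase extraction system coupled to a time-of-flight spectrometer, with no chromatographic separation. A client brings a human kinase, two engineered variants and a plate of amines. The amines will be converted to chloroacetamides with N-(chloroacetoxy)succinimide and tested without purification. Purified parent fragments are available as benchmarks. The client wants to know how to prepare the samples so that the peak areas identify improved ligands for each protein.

Begin with the readout. If U is the unmodified intensity and A the single-adduct intensity, the labelled fraction is A/(U + A) when no other species appear. This requires a measurable protein signal and modification that comes from the intended product.

Next consider the synthesis. Mixing 20 µL of 10 mM amine with 20 µL containing two equivalents of ester and three of diisopropylethylamine, all in DMSO, gives nominally 5 mM product. After one hour, measure fractional conversion f by LC-MS. At assay concentration C with E ester equivalents:

Residual ester ≤ C × (E − f).

For C = 50 µM, that ceiling is 50–100 µM. This ester can acylate protein, adding about 76 Da each time, which suggests quenching with hydroxylamine.

However, the quencher then shares the whole incubation with the protein, before any cartridge desalts it. For some proteins U + A collapses, leaving the ratio meaningless. The mechanism and a safe dose are unknown, and close relatives can differ. The choice must therefore be measured for each variant, which leads to this procedure.

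1. Under complete assay conditions, expose each protein to DMSO, hydroxylamine alone, and amine-free reactions both quenched and unquenched. Record absolute signal, mass and adducts.
2. If signal persists, quench a separate product aliquot immediately before use at the tested dose. If hydroxylamine depresses it, omit the quench, provided the unquenched blank is largely unmodified. If both routes fail, lower E or purify.
3. Incubate 50 µM product with 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C. The formula gives only a ceiling, so measure actual background with reagent-only and DMSO-only wells.
4. Accept expected single adducts exceeding parent labelling at the same concentration, and exclude multiple additions. Since quenching changes the mixture, rank only within one protein and condition.
5. Confirm with purified compounds. Reactivity and lipophilicity can also raise A, so establish selectivity independently, such as by competition in lysate.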